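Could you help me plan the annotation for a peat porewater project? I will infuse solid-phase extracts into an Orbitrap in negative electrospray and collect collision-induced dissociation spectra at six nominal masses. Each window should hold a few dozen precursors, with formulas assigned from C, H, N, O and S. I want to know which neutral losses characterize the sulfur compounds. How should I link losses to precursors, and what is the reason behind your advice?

These spectra arise from many ions fragmenting together, so every loss is inferred from a mass difference. In terrestrial organic matter, some precursors, especially those assigned CHOS, match losses containing P, Cl or F. Accepting only losses that fit the formula erases that warning.

The evidence is slim and the cause is unsettled. Unresolved ions, a misassigned ion or coincidence could each explain it.

Recalibrate on CO₂ and H₂O losses, keeping unassigned peaks. Subtract every product m/z from every precursor m/z in its window. Before any filtering, match the differences within ±0.0002 Da against thousands of negative-mode reference losses, including those with P, Cl and F. Compare the elements with each formula, starting with strong, well-fragmented precursors. Check that barely fragmenting ones match little, which argues against wholesale coincidence.

Keep formulas whose matches agree, without calling the peaks pure, and treat sparse matches as inconclusive. Where conflicts recur, try reassigning with the extra elements or measuring at higher resolution. List those porewater formulas as uncertain, and report no new element without independent confirmation.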